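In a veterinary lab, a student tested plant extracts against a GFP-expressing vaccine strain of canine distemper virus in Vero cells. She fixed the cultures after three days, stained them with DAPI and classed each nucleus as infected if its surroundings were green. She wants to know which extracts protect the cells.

These images arise as infected cells turn green, fuse and eventually die. Dying syncytia may lose GFP yet stay attached, so her rule could label them uninfected. She should also locate syncytia using only DAPI, joining adjacent nuclei into clusters and checking size cutoffs against hand-marked examples and equally dense uninfected cultures. Syncytia, GFP area and cell number then belong side by side, since protection should reduce the first two without costing cells. The evidence for fading comes from another virus, so she should overlay both masks to see whether it happens here.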